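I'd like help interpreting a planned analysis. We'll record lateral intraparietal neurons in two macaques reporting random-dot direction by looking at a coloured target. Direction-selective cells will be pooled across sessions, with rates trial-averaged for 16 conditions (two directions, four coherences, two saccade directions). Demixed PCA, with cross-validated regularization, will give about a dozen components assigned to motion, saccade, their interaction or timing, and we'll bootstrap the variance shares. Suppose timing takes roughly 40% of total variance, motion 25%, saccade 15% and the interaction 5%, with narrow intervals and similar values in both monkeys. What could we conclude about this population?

Demixed PCA was built for trial-averaged firing rates in crossed task designs, including neurons recorded in separate sessions. It needs every neuron sampled in every condition and comparable behaviour across sessions, but does not need simultaneous recording. Your design fits, since reporting by colour lets each motion direction occur with either saccade.

One concern is that forcing components to separate by task variable could discard activity that ordinary PCA would capture. Your shares sum to about 85% of total variance, however, so PCA could gain at most 15 percentage points, and realistically much less with a dozen components because some of the remainder is noise. That leaves little room for a missing dominant signal. Plotting cumulative variance for both methods will show the actual gap.

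The other consideration is what the labels cover. Selecting direction-selective cells favours motion variance, so the shares describe those cells. Motion also includes coherence and, on correct trials, the associated colour choice, while the direction-by-saccade interaction corresponds to the target colour arrangement. These limit mechanistic claims without upsetting the decomposition.

You could conclude that about a dozen components summarize this population's average activity well in both monkeys. Condition-independent dynamics form the largest part, motion-related activity exceeds saccade-related activity, and the two are largely additive and linearly separable, with a small interaction. That does not imply separate groups of neurons or establish single-trial decoding accuracy, but it is a sound description of your direction-selective LIP population.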